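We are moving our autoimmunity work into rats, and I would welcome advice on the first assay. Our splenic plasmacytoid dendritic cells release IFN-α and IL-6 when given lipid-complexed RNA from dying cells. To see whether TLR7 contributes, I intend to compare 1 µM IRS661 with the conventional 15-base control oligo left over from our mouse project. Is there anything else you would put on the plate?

Swap that control for a scramble matching IRS661 in length, composition, backbone and concentration. The 15-mer can activate mouse plasmacytoid dendritic cells, exaggerating inhibition while appearing harmless on agonist-induced IFN-α. That may not carry over to rats, so let your own cells decide whether a control is inert.

Plate vehicle, scramble and IRS661, each with medium, lipid only and complexed RNA. Read both cytokines throughout. Trust the scramble only if it induces nothing without RNA and neither raises nor lowers either response to RNA compared with vehicle.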